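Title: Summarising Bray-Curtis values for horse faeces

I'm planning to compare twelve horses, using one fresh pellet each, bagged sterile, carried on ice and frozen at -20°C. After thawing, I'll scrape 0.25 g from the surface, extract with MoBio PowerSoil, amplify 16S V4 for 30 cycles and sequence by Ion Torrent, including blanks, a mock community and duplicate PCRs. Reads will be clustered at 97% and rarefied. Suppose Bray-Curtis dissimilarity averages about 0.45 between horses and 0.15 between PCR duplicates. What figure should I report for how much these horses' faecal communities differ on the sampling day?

Your duplicates begin at the PCR step, so their 0.15 captures amplification, sequencing and rarefaction noise, but not variation between spots on a pellet. That raises the question of whether a surface scrape represents the horse well enough.

For patchiness to change the answer, two scrapes of one pellet would have to differ by an amount approaching the difference between animals. That is unlikely here. Digesta are mixed for many hours in the caecum and large colon before pellets form, and 0.25 g contains very roughly a billion or more bacteria, averaging over many microscopic patches. Bray-Curtis is driven mainly by the more abundant taxa, so sporadic rare ones contribute little. The pellets are also fresh and chilled, leaving little opportunity for aerobes to overgrow the surface, and every horse is sampled in the same way. Scraping may add a little scatter, but it should not materially change the comparison.

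Report a mean between-horse Bray-Curtis dissimilarity of about 0.45, with the 0.15 between PCR duplicates alongside as the technical baseline. Do not subtract to get 0.30, because these dissimilarities are not additive components. Give the range across the 66 horse pairs, the rarefaction depth and the 97% clustering threshold. If you want a confidence interval, jackknife by horse, since pairs sharing an animal are not independent.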